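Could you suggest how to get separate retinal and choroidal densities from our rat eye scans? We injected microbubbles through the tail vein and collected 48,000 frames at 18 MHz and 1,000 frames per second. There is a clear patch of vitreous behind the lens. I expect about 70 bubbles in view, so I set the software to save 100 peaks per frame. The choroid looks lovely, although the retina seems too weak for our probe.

Before blaming the probe, switch off the 100-peak maximum and rerun with nothing else altered. Residual tissue and noise probably take slots from weak bubbles, so a whole layer can vanish despite your margin. Support for this is still slim, but your rerun will test it: look for continuous retinal vessels above the vitreous background.

Do not calculate density from that rerun, since it also lets spurious peaks through. Build a cleaner version for measurement.

Align frames by phase correlation and apply singular value filtering in roughly 800-frame batches, cutting at the curve's first inflection. Add a 50 Hz high-pass only if tissue lingers. At your frequency it suppresses axial flow below about 2 mm/s, so reduce it for slower vessels. Subtract the vitreous intensity standard deviation everywhere, then handle each flow direction separately. Fit a Gaussian, starting at 3 × 3 pixels, with the maximum still off. Link by optimal assignment, requiring 10 consecutive frames.

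Measure once the layers separate, the vitreous is nearly blank and counts are believable on their own.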